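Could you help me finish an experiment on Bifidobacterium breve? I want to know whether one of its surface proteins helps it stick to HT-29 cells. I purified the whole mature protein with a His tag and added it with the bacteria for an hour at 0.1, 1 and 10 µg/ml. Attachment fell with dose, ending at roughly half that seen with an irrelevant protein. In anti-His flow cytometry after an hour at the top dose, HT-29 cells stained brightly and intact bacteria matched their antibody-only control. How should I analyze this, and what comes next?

You can analyze this as ordinary competition and keep your present protein.

A whole adhesin becomes misleading when it can reattach to bacteria while also holding on to host cells. It then tethers extra bacteria, sometimes enough to turn an expected fall into a tenfold rise. That calls for a truncated competitor that binds only the host cells, tested beside the whole protein. Your bacteria stained no more than the antibody-only control, so your protein already meets that requirement.

Here is the plan.

1. At each dose, divide bound bacteria per cell by the irrelevant-protein value to obtain R. Report percent inhibition as 100 × (1 − R), with its spread across independent cultures.
2. Titrate the HT-29 staining. If it is still climbing at 10 µg/ml, extend the doses. Attachment that persists at saturation suggests other adhesins.
3. Conclude that the protein blocks sites the bacteria use. Related proteins could share those sites, so follow up with deletion and complementation if your strain allows it.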